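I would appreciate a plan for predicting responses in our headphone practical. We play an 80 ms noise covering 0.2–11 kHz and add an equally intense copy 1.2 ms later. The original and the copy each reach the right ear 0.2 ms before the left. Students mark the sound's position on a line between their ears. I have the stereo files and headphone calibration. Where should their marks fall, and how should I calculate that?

The usual approach reads position from long-term interaural phase and level, especially around 500–750 Hz, and it can fail when overlapping copies have opposite interaural time differences (ITDs). Each ear then receives a different comb filter. One band's level difference may point toward the lag even though the differences alternate across frequency, and average phase hides timing that favors the lead during envelope rises.

Your copies share the same ITD. The entire left-ear signal is therefore just the right-ear signal delayed by 0.2 ms, and rising and falling envelopes carry the same direction. The ordinary analysis is appropriate.

1. Take the complete mixture in each channel, apply your headphone calibration, and calculate both power spectra and the cross-spectrum, averaging over your noise samples.

2. Check the spectral shape. Both ears should have the gain 2|cos(πfD)|, where f is frequency and D is 1.2 ms. The notches fall near 417 Hz, 1,250 Hz and every 833 Hz thereafter. They color the sound equally in both ears.

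3. Calculate the level difference as 10 log10 of right-ear power divided by left-ear power. Skip the deep notches, where estimates are unreliable. Expect about 0 dB, and inspect the channel gains if you find otherwise.

4. Divide the cross-spectrum's phase by 2πf between 500 and 750 Hz. At 600 Hz, for example, a right-ear phase advance of about 0.75 radians corresponds to 0.2 ms. The value should be constant across the band.

5. Predict an image on the right, near the position of a single noise with that ITD. Weighting by envelope slope would add nothing to this prediction.

6. Have each student mark single noises at several known ITDs, including zero and 0.2 ms. Use those marks to convert the calculated ITD into a position on that student's line, then compare it with their responses to the mixture.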